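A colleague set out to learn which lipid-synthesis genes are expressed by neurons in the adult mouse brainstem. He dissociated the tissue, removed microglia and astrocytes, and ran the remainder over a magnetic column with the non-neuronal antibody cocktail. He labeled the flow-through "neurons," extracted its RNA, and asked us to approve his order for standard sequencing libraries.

He should check markers before ordering. This cocktail can reach 90% purity or better, but escaping oligodendrocytes or endothelial cells would contribute their own lipid transcripts. Performance varies by laboratory, so he needs RT-qPCR for Olig2 and Cldn5 against Map2. If endothelium persists, he should repeat the isolation with about 10 µL of CD31 MicroBeads accompanying the anti-biotin beads. For oligodendrocytes, he should try anti-O4 depletion first. Neither fix is assured, so he must retest. He should also measure his yield and switch to low-input libraries below roughly 100 ng of RNA.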